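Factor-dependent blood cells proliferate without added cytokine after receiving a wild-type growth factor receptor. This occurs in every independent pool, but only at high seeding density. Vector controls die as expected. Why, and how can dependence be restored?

The likeliest explanation is an autocrine loop: the cells make a little of the receptor's ligand, which accumulates enough to sustain them only when crowded. Its appearance in every pool argues against rare mutations.

1. Test for secreted ligand by putting filtered medium from dense cultures onto sparse receptor and vector cells, alongside fresh medium. Selective rescue of receptor cells supports a loop. Confirm with a neutralising antibody against the host species' ligand, then knock out that ligand for a lasting fix.
2. Overexpression may give weak ligand-independent signalling that suffices only with the survival benefit of crowding. Suspect this if neutralisation fails and growth tracks receptor level. Sort for low expression, use a weaker promoter or transduce at an MOI below 0.3.
3. Membrane-bound ligand could be stimulating neighbours. If conditioned medium fails, compare equal cell numbers in round and flat wells. Better growth when clustered points towards contact, and ligand knockout again helps.
4. Serum may contribute some ligand, particularly IGFs, so try reduced serum or defined medium.

For the next assay, wash three times and seed below the density threshold, found by titrating from about 10,000 to 500,000 cells/mL. Maintain early-passage pools in their usual cytokine so that you don't select for independence. If background persists, switch to a host that lacks the ligand.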